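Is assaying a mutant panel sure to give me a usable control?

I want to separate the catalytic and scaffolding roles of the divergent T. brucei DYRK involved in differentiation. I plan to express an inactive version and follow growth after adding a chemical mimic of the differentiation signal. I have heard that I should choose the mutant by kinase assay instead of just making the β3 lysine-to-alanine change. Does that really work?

Yes, it works for obtaining an in vitro control. Several point mutants of this kinase have around a tenth of normal activity or less. The lysine mutant has about half when pulled down from insect cells and given a generic substrate, yet it dominantly weakens growth arrest much as a knockout does. Some nearly inactive mutants are dominant and others are not, so growth curves cannot choose for you.

Compare your lysine mutant with wild type and a mock purification, using blot-matched enzyme, linear reaction conditions and your working ATP concentration. If only wild type rises well above mock, you need no more mutants. If the mutant does too, remake it alongside catalytic-aspartate and activation-loop variants, and clean up the purification if none drops.

The assay does not establish activity inside parasites, so it cannot prove scaffolding by itself. Also check survival, because one inactive deletion mutant kills treated cells and thereby imitates active kinase in growth curves. Take forward a mutant that expresses well, measures near mock and leaves treated parasites alive.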